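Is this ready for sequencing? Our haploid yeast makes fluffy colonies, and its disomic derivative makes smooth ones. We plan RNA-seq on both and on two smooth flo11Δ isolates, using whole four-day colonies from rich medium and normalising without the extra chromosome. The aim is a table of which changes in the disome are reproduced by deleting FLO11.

Best answer: A deletion that resembles your variant invites caution, since removing one protein can remove several functions. That misleads when the whole response is credited to just one of them. Deleting FLO11 flattens colonies, but also shifts many genes, probably through feedback on its regulators. Anyone estimating the effect of smoothness would therefore need a mutant that keeps FLO11 expressed, such as cis3Δ.

Your table, however, asks what deleting FLO11 reproduces. Every consequence of the deletion belongs in that answer, so flo11Δ is exactly the right strain.

Go ahead. Calculate log2 fold changes against the parent, plot deletion against disome, and label the shared changes "reproduced by FLO11 deletion", as you intended.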